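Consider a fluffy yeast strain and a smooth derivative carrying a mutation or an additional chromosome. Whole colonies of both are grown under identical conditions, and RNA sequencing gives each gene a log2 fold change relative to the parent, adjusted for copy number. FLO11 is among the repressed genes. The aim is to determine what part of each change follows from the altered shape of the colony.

The usual estimate comes from flo11Δ, but that strain confounds shape with Flo11 loss, which affects many genes, including FLO11's own regulators.

For one gene, let M be the response to smoothness, F the additional response to losing Flo11, and G the variant's other effects. Assume these roughly add on the log scale.

Variant = M + F′ + G, where F′ reflects its reduced Flo11.

flo11Δ = M + F.

When F′ resembles F, these profiles can agree even if M is zero. Isolating M therefore requires a smooth mutant that largely preserves FLO11 expression, such as cis3Δ.

cis3Δ ≈ M + S, where S represents its side effects.

Every equally smooth mutant contains M, so, barring cancellation, the one with the smallest overall response estimates it best. M can be tiny.

Accordingly, sequence two isolates of each deletion with the parent and variant. Verify cis3Δ's smoothness and FLO11 level, since its generality is untested. Assign to M only changes of similar size across all smooth strains, and provisionally assign overlap with flo11Δ alone to reduced Flo11.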